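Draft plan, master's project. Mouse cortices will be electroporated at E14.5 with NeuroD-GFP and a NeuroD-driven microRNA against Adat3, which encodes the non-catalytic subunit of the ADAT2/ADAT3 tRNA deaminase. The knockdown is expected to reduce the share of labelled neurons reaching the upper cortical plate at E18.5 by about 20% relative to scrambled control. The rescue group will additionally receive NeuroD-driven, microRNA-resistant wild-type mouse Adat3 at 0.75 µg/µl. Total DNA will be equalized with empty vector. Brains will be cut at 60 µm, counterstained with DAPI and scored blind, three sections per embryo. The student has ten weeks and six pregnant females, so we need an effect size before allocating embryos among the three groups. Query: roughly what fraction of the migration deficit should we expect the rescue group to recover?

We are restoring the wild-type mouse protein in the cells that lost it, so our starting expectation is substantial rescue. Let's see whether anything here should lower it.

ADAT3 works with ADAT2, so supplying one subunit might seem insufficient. What would we conclude if this group failed to recover? The microRNA might be acting off target, or the added protein might never have formed working enzyme. Our three groups could not separate those readings, and six females leave little room for a second try. So we need to know that ADAT3 works when supplied alone before we budget for it. Having endogenous ADAT2 makes that plausible, but nothing in the plan establishes it either way.

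Here we depend on limited experimental evidence from this system, since logic cannot settle it. Adding back ADAT3 alone does not appreciably restore migration, even when the knockdown is specific. Adding both subunits restores it almost completely. The partner may be needed to stabilize the added protein, although that has not been established in neurons, and other complexes can behave differently.

We should expect little or none of the deficit to be recovered as drafted. Let's add NeuroD-driven wild-type Adat2 to the rescue mix, keep Adat3 at 0.75 µg/µl and rebalance the empty vector. We can then allocate about a third of the embryos to each group, spread across litters, and plan on recovering nearly the whole 20% reduction. Scoring the first two litters promptly will show whether the pair is working before we commit the rest.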